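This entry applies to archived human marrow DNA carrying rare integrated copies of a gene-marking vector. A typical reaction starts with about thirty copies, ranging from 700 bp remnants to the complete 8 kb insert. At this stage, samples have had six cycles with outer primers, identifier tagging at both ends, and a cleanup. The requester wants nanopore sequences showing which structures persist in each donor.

The telling detail is that thirty copies leave almost nothing to lose during size fractionation.

1. Amplify all sizes together, because compounding assumed efficiencies overstates short-product dominance when PCR is divided into purified rounds.
2. Give ten universal-primer cycles, extending for ten minutes at 65°C so long inserts finish.
3. Recover on 1.0× beads into 30 µl, and restart with 10 µl in fresh mix. Clearing primer artifacts probably helps long templates.
4. Stop after round four, when yield should support ligation.
5. Inspect a gel, since only missing long products justify fractionating.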